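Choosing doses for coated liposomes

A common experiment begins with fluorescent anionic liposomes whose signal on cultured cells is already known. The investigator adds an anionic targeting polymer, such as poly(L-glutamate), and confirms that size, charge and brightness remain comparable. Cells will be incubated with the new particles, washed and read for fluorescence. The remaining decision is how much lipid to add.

Identify the polymer and its attachment before reusing the old dose. Bare liposomes bind cells, so a coating can lower association as well as raise it.

For 100-residue poly(L-glutamate), adsorption over poly(L-arginine) gives roughly ten times bare association. End-grafting near 0.15 weight equivalents gives roughly one tenth, probably because the chains form a hydrated barrier. These provisional values derive from one ovarian cancer line. Other grafts can behave oppositely: lipid-anchored hyaluronan can enhance uptake in CD44-rich liver cancer cells. Every coating therefore needs a bare comparator in the intended cells.

For dense poly(L-glutamate) grafts, reserve tenfold more lipid, plus enough to test 1, 3, 10 and 20 times the standard dose against bare particles at the standard dose. Subtract autofluorescence, normalize for brightness and dose, and take the coated-to-bare ratio, r, where the response is linear. The predicted dose multiplier is 1/r. Because this is an extrapolation, read the working dose from the measured curve and verify viability and wash background. A low plateau calls for bare or layered particles. For other grafts, determine r before reserving extra material.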